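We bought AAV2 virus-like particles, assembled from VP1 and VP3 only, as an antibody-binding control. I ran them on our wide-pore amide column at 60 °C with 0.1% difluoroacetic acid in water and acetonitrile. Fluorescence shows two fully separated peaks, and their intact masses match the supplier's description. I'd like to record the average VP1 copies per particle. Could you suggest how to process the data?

The usual approach is to integrate the hot run directly, and its flaw with ordinary AAV2 is that VP1 overlaps VP2. That can roughly halve their ratio and calls for cooling to about 25 °C. Your particles contain no VP2, however, and both peaks are resolved, so use the data you have.

Divide each area by that protein's tryptophan count to get n₁ for VP1 and n₃ for VP3. VP1 copies equal 60 × n₁/(n₁ + n₃). Record this as an estimate, since the response correction is approximate.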